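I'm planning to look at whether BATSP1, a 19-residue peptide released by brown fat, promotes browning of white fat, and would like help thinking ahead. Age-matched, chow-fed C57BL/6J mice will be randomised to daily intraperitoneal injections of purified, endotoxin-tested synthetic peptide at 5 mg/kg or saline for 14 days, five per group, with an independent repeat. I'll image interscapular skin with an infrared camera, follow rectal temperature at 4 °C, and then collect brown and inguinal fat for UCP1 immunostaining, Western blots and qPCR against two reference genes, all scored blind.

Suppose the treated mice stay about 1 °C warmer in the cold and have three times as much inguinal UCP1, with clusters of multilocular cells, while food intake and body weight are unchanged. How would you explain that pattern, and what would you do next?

I'll begin with the amounts. A 25 g mouse receives 125 µg daily, roughly 60 nmol of a 2 kDa peptide. Spread through about 5 ml of extracellular fluid, that gives a ceiling near 10 µM, probably cleared within minutes to hours. Daily signalling pulses could still accumulate UCP1, which turns over across days.

Could any peptide do this? As nutrition, 125 µg is trivial beside roughly 700 mg of daily dietary protein. Injection stress is matched by saline, and endotoxin has been tested. A nonspecific effect would need enough sustained irritation or adrenergic drive to triple UCP1 and remodel fat without disturbing feeding or weight, which I think unlikely.

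I also wonder about collecting tissue after cold exposure. A few hours can raise Ucp1 mRNA sharply, but threefold more protein with multilocular clusters better fits the fortnight's treatment, and both groups experience the cold. Stable weight is no contradiction, since an extra 0.2 kcal daily would cost only about 0.3 g of fat overall.

My reading is that BATSP1 promotes inguinal browning and improves cold defence. The extra warmth needn't all come from that depot, because interscapular fat holds much more UCP1 and reduced heat loss could contribute. Next I'd measure oxygen consumption and tail temperature, including mice housed at thermoneutrality, and test whether the advantage disappears in Ucp1 knockouts. I'd add a dose range with a scrambled peptide to establish sequence specificity, and treat primary inguinal adipocytes to distinguish direct action from sympathetic stimulation.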